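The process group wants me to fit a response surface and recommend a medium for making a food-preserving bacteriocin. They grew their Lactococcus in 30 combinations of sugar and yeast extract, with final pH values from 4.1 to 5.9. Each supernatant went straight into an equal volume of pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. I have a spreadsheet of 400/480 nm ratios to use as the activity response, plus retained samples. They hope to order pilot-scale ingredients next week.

Each number in this sheet comes from dividing fluorescence at one excitation peak by fluorescence at the other, so it reflects leakage only while those peaks exist. The sugar-rich recipes probably made the most lactic acid, and such supernatants can dim pHluorin2 and remove both peaks in spite of the MES. The error could go either way, and it would track the very factor I am optimizing. I might get a beautiful fit that recommends the wrong medium. Two wavelengths cannot show me whether the trough survived, so I need new measurements.

First, I'll titrate the retained samples to pH 6.2 with NaOH, noting the added volumes. I'll keep a little of the sourest sample raw and compare spectra both ways, because the effect is thinly documented and its mechanism is unsettled.

Next, I'll give the buffered cells 30 minutes with an equal volume of each sample. My controls will be uninoculated medium, nisin at 10 µg/mL for complete permeabilization, and neutralized broths from a producer and a non-producer.

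I'll collect emission at 520 nm under 400, 440 and 480 nm excitation. No well enters the model unless F440 sits below the average of F400 and F480, however ordinary its ratio seems. I'll check the pH of failures and rerun them. Weak or doubtful wells get a complete excitation scan against the controls.

For accepted wells, I'll convert R = F400/F480 into percent intact, using 100 × (R − Rnisin)/(Rmedium − Rnisin), and regard 50% or less as active. If several recipes bottom out, I'll need dilutions to rank them.

Afterward, I'll double each well's volume with rich broth and follow the rise in absorbance at 600 nm for four hours, against untreated and antibiotic wells. That should reveal inhibition without leakage.

Then I can fit the surface. Before anyone orders ingredients, I'll confirm the leading recipes using fresh supernatants at precisely pH 6.2. I'll describe the inactive ones as negative only for this sensor, dose and cultivation.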